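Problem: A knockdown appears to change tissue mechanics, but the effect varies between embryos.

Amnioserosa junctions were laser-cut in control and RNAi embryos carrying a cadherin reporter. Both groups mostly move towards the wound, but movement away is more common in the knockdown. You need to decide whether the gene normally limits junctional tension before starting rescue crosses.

Possible cause: The laser may strike nuclei more often in the knockdown. Nuclei commonly underlie junctions in this flat tissue, and hits correlate with outward movement resembling tension.

Remedy: Postpone the crosses and repeat both groups with histone-RFP added. Select nucleus-free sites from a stack taken just before firing, reimage afterwards, and score damage blind to direction. Compare genotypes using only cuts that spared nuclei, and pursue the tension hypothesis if the difference remains. The link is not proven causal, so check it with deliberate cuts over nuclei in each genotype.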